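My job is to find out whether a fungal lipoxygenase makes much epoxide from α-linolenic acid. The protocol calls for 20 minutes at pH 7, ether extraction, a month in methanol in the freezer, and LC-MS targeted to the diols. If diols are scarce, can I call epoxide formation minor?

A month separates making these products from measuring them, and nothing ensures that they stay put. Reactive molecules keep turning into other things, even in the cold. Concentrated oxyhaemoglobin dialysed overnight without reductant can stop binding a real partner, probably through self-inflicted oxidation, giving a false negative.

Mine could be false too. Any epoxide captured by methanol would have a mass I'm not monitoring.

Leukotriene A4 would be gone before extraction, but some 15,16-epoxytriene from this substrate apparently withstands 30 neutral minutes and ether, then slowly forms two 9-methoxy-16-hydroxy adducts, 1:1, in methanol. Whether the fungal enzyme makes it needs checking.

I'll look for the adducts, mass 324, as well as the diols, mass 310, in fresh, methanol-stored and dry acetonitrile aliquots. If the pair grows only in methanol, I'll confirm it by GC/MS and add it to the hydrolysis diols before judging the pathway.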